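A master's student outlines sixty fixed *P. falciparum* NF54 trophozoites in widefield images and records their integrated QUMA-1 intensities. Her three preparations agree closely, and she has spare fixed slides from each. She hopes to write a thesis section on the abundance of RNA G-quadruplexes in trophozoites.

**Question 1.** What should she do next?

**Answer.** She should run nuclease controls before assigning any intensity to RNA. Permeabilised slides of the same stage receive DNase (about 0.12 U/µl), RNases A and T1, both, or buffer for one hour at 37°C. She then applies 1 µM QUMA-1, with DAPI to locate nuclei and verify DNA digestion, leaving an extra slide unstained.

**Question 2.** Why is agreement between her preparations insufficient?

**Answer.** Every replicate can contain the same DNA contribution. Despite the dye's preference for RNA in human cells, much of its fluorescence in fixed parasites appears nuclear and is lost with DNase, while only some is lost with RNase. Her outlines therefore capture more than RNA. Support for this is qualitative and limited, so she must gauge the excess herself.

**Question 3.** What should she calculate and claim?

**Answer.** Each enzyme removes a fraction roughly equal to (buffer-only − digested)/(buffer-only − unstained). She may describe signal that is sensitive to RNase and resistant to DNase as candidate RNA quadruplexes. Without the digests, she can claim nothing about abundance.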